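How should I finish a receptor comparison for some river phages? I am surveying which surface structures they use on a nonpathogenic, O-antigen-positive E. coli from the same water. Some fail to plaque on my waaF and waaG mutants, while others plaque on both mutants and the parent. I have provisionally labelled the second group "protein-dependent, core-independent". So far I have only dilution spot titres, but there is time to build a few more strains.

Add a mutant that lacks a core side branch but keeps its O-antigen, and measure adsorption even for phages that plaque everywhere. Your present mutants are rough, so their exposed proteins could rescue a phage that needs the core on the parent. How often that happens is unknown.

Choose the branch gene from your core type, using waaB if it is present. Silver-stain the LPS to verify an undiminished ladder, and prepare a complemented strain. Build ΔwaaL too, to separate O-antigen loss from core loss.

Express truncation titres relative to ΔwaaL and smooth mutant titres relative to the parent. For adsorption, try 0.01 phage per cell for 20 minutes, spin down, and subtract the ratio of supernatant titre to cell-free control titre from one.

Relabel a phage as needing the branch sugar if the smooth mutant resists it and complementation restores infection. If it still infects, record only that this branch is dispensable. Revisit your first group as well, because failure on ΔwaaL means O-antigen is required and the truncations say nothing about the core.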